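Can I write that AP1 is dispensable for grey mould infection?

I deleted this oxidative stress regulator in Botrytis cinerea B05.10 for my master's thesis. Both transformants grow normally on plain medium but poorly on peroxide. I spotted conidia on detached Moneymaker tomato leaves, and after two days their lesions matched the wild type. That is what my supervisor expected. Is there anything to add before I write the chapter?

Best answer: Not yet. Detached tomato can mask detoxification defects, and losing AP1 can reduce virulence elsewhere. Inoculate all strains simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Fit strain, host and strain × host, allowing for run and plant, and report by host if they interact. Then divide the mutant/parent lesion ratio on RBOHD activation-impaired Arabidopsis by that on normal plants. A value confidently above one implicates the host's oxidative burst. Evidence on why tomato differs is thin, so compare its attached and detached leaves too.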